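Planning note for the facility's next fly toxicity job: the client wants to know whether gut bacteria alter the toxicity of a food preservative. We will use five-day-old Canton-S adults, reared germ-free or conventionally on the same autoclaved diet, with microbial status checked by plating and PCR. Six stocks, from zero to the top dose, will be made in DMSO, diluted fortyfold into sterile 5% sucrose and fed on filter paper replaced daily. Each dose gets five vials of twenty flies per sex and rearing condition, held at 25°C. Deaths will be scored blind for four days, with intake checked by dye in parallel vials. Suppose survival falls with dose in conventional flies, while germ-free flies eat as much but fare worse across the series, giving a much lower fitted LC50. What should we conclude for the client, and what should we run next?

A lower LC50 would be tempting to report as protection by gut bacteria, but faring worse across the series may include faring worse at zero dose. A fortyfold dilution puts 2.5% DMSO in every vial, including our controls. That is high enough to risk harming adults over four days of continuous feeding, especially on sucrose alone. If germ-free flies tolerate it less well, their whole survival curve drops, and a fit that assumes little background mortality will attribute those deaths to the preservative.

Unequal consumption is an unlikely explanation given the dye results. The shared autoclaved diet rules out a difference in food preparation, plating and PCR cover contamination, and blind scoring limits observer bias. Germ-free flies might have different reserves and cope poorly without protein, though adults usually manage four days on sucrose. I suspect the solvent more, but we have no DMSO-free group to separate the two.

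The zero-dose vials will tell us part of the story. Excess germ-free deaths there would show a difference that needs no preservative at all. Good survival would be reassuring, but sublethal solvent stress could still amplify toxicity, and correcting for control mortality cannot remove that interaction. The dose response in conventional flies does stand, since DMSO is constant across doses.

We should tell the client that the preservative is toxic in this vehicle and that germ-free flies survive the mixture less well, giving zero-dose survival alongside, but that a bacterial effect on the preservative's toxicity is not established. Next we will repeat the series with DMSO at 0.25% or less, or none if solubility allows, and include plain sucrose and 2.5% DMSO controls for both sexes and rearing conditions. I will credit the bacteria with protection if the LC50 gap persists while both groups survive well on the new vehicle alone.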